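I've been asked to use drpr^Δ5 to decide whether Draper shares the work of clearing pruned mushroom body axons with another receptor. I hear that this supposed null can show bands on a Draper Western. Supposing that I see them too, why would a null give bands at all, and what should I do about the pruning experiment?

Adult Δ5 heads do give bands the size of Drpr-II and Drpr-III, despite blank staining. The deletion takes out the promoter but spares the coding sequence, so they could be real Draper, though antibody cross-reaction is also possible. Switching to drpr^CR1 won't help, since it retains short isoforms.

None of this shows that Δ5 is mild in pruning. I'll blot pupal brains beside wild type and score pruning in wild type, Δ5 homozygotes and Δ5 over a deficiency. If the deficiency worsens it, I'll score a protein-verified coding deletion before considering another receptor.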